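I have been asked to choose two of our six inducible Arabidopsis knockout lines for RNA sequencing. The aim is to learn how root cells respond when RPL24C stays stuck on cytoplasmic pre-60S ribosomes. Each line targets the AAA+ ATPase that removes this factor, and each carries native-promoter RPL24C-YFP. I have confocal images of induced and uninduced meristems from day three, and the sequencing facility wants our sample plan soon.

The sequencing is only worth doing on lines with a real block, and ranking these images by cytosolic gain could make me discard exactly those lines. Arabidopsis RPL24C-YFP starts about as bright in the cytosol as in the nucleolus, and its cytosolic signal drops when release fails. I would be measuring free and bound protein together, a total that can shrink while the bound pool grows.

I need a factor that is normally scarce in the cytosol and cannot leave the particle until RPL24C does. I will put YFP-NOG1-1 into the knockout backgrounds in place of RPL24C-YFP and check that it is nucleolar before induction. On day three, I will image induced and control roots at identical settings and shortlist lines whose mean cytosolic intensity, minus background, rises beyond the spread of the controls.

The support for this reporter is thin, and other maturation defects could move it. Before committing, I will therefore check by mass spectrometry that cytosolic 60S fractions from induced callus are enriched in RPL24C, NOG1-1 and BUD20. The sample plan has to wait.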